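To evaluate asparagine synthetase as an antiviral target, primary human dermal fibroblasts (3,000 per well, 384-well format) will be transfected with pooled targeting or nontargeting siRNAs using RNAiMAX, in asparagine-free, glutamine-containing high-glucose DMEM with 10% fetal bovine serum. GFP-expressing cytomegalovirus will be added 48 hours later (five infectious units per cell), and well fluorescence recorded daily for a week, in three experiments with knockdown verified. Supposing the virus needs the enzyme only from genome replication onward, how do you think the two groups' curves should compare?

The curves should start together and then separate. Expect similar fluorescence for roughly the first one to two days after infection. From around days two to three, the control should climb steeply while the knockdown rises slowly or flattens, leaving a clear gap for the rest of the week.

At five infectious units per cell, nearly every cell is infected at the outset. Entry and initial GFP expression from incoming genomes precede the supposed requirement for the enzyme, so both groups should light up. Viral DNA replication then multiplies the templates for GFP in controls, and that boost is what the knockdown loses. Its signal should remain above background because the incoming genomes still express GFP and the protein is stable. Spread contributes little, since few uninfected cells remain.

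Nine days of knockdown in asparagine-free medium raises the question of whether cell death could lower the signal instead. That would require substantial loss of the monolayer, which is unlikely here. The siRNA leaves some enzyme, glutamine is available to it, and ordinary serum and protein turnover supply a little asparagine. At 3,000 cells per well, the fibroblasts will also be near confluence, with modest needs, and they tend to respond to partial amino acid limitation by slowing growth. A supply that maintains such cells can still fall short of the demands of virus production. Any toxicity from the lipid is shared by both groups, and matching early fluorescence would indicate comparable cell numbers three to four days after transfection.

The expected signature is therefore a knockdown-to-control ratio near 1 early, falling once genome replication is under way. How far it falls will depend on the depth of knockdown and how strongly the virus relies on the enzyme.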